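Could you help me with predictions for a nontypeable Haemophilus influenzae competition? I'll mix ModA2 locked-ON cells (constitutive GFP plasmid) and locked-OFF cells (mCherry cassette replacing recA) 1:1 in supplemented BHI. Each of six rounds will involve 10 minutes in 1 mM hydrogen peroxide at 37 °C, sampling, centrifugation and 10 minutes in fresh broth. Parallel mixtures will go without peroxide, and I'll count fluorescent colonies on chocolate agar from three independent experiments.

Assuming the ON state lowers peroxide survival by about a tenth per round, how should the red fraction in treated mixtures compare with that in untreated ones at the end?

What stands out is that mCherry replaces recA. GFP and mCherry themselves should make little difference to peroxide survival, but this insertion leaves only your OFF cells without recombinational repair and SOS induction, and peroxide at 1 mM kills largely by damaging DNA.

On your assumption alone, the ON:OFF ratio would fall to 0.9⁶, or about 0.53, giving roughly 65% red against 50% untreated. However, losing RecA need only cost a tenth of survival per round to erase that gain, and I would expect a considerably larger cost. For illustration, if it halved survival each round, red would finish near 3%. The untreated mixtures cannot correct for this, because they reveal the mutant's ordinary growth disadvantage but not its peroxide sensitivity.

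I therefore expect a lower red fraction in treated mixtures, with untreated ones staying near or somewhat below half. That would reflect the repair defect masking the ModA2 effect. Put both reporters at the same neutral site in recA-intact strains, and include a colour swap.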